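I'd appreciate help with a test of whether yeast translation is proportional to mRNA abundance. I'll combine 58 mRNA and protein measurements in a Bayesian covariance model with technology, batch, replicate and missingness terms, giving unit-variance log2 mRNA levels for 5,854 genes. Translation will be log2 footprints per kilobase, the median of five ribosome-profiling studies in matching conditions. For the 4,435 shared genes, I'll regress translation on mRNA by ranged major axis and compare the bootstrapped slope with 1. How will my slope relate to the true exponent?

A latent-variable covariance model infers the signal shared by many noisy measurements, but that signal has no inherent scale. Fixing its variance at 1 supplies one by convention. Each unit of your mRNA variable is then one standard deviation across genes, whereas each unit of log2 footprint density is still a doubling. Ranged major axis regression standardises by the ranges internally and converts the slope back to the input units, so it retains that mismatch.

Does this compress the mRNA axis enough to matter? Yeast mRNA levels span several orders of magnitude, with a log2 standard deviation of roughly 1.5 to 2. Your slope will be approximately the true exponent multiplied by that standard deviation. Perfectly proportional translation would therefore give a slope of roughly 1.5 to 2, falsely suggesting strong amplification. Bootstrapping thousands of genes will just put a narrow interval around the inflated value.

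Restore real log2 units before fitting. Multiply the latent values by a noise-corrected estimate of the standard deviation of log2 mRNA, for example from the model's loadings for measurements that respond linearly to abundance, such as well-calibrated RNA-seq. Avoid anchoring to microarrays with compressed dynamic range, and estimate the scale for the same gene set on which the variance was fixed. Then refit on the 4,435 genes, carrying uncertainty in the scale factor into the interval. Only that rescaled slope can be meaningfully compared with 1.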